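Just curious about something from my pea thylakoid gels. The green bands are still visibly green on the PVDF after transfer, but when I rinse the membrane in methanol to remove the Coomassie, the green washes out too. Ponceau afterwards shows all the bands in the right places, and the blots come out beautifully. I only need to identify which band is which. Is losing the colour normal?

Yes, that's completely normal. The green is chlorophyll, which is held in the complexes noncovalently and dissolves readily in methanol, so it washes out along with the Coomassie and the carotenoids. The proteins stay bound to the PVDF, as your Ponceau and blots show, so there's no need to change anything.

Since the colour is handy for telling which band is which, photograph the membrane straight after transfer and mark the green bands at the lane edge with a soft pencil before the rinse. Pencil survives methanol, so you can line up your antibody signals with the original bands afterwards.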